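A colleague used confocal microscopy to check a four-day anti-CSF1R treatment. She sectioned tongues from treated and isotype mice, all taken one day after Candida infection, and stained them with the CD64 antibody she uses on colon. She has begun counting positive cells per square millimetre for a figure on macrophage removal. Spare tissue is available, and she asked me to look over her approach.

Counting CD64⁺ cells is customary, but in tongue it pools macrophages with CD64-high Langerin⁺ dendritic cells. During acute infection, short blockade removes those dendritic cells and leaves Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells at about control abundance. Neither her colon marker nor her expectation carries over.

She should stain epithelial sheets for Langerin and MHCII, and judge treatment by the loss of double-positive cells relative to infected isotype mice. The supporting evidence is narrow, so she should also count Langerin⁻ phagocytes in sections. Finding plenty would not mean that treatment failed.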